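A sham suture in the rat glaucoma model is meant to reproduce the surgery without raising eye pressure. I read that a loop merely lying flat around the eye can raise it weeks later, probably by tightening slowly. The shams then lose retinal cells too, and high pressure seems less damaging.

A neutral insert in a splicing reporter is supposed to show how RNA is spliced with no regulatory signal added. But it can contain an overlooked motif that suppresses a splice site, so real suppressors look ordinary beside it. My note on both is that the control delivers some of the treatment, and that share goes uncounted. Now for my own job.

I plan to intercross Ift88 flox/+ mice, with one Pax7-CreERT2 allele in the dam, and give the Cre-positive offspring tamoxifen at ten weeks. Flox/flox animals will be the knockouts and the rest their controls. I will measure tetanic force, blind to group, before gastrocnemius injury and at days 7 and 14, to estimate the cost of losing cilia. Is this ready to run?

"The rest" includes animals that get part of the deletion. Two thirds will be flox/+, my equivalent of the snug loop or the active insert. If they have half the knockout deficit, which is only an illustration, I will report two thirds of the true effect.

The analogies can't tell me whether one copy is enough, but for Ift88 in these cells there is direct, if limited, evidence: losing one can reduce both ciliation and regeneration. So I am changing the plan. Only tamoxifen-treated, Cre-positive +/+ littermates will count as controls. I will breed about 96 pups for twelve per group, and analyse any heterozygotes separately as partial losses.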